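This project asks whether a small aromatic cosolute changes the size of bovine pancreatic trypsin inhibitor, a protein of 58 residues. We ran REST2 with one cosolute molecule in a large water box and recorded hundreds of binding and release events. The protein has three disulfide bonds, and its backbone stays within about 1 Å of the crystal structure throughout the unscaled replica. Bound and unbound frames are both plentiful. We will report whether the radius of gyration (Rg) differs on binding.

**Approach.** The standard analysis splits one trajectory into bound and unbound frames and compares their mean Rg. Its weakness appears with disordered proteins, whose unbound frames can be about 1 Å more expanded than a separate ligand-free simulation, even when the run looks converged. The proposed reason is that the ligand captures compact conformations and leaves extended ones behind. Such systems need a matched ligand-free run, together with a joint analysis of size and helicity if they form transient helices.

That problem requires a broad range of compact and extended conformations for the ligand to sort. Our protein is cross-linked and keeps one backbone structure throughout, whether or not the cosolute touches it. It has no extended population to leave behind, and its unbound state is well sampled. We will therefore use the unbound frames as the reference and analyse the existing trajectory as usual.

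**Steps.**

1. We will take the unscaled replica and discard the initial equilibration period.
2. We will label a frame bound when any cosolute heavy atom lies within 6 Å of any protein heavy atom, and unbound otherwise.
3. We will calculate Rg from protein atoms only, using the same selection in both sets.
4. We will estimate the error of each mean by blocking, lengthening the blocks until the estimate levels off.
5. We will report ΔRg = Rg(bound) − Rg(unbound), with uncertainty √(σ²bound + σ²unbound).

**Interpretation.** A difference within error will be reported as no detectable change in mean size. A difference clearly beyond error will be reported as a small adjustment of the folded structure on binding, as predicted by this force field. We plan no additional simulation. We also plan no map of size against helicity, because the helices belong to a stable fold and there are no transient helical states whose populations the mean could hide.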